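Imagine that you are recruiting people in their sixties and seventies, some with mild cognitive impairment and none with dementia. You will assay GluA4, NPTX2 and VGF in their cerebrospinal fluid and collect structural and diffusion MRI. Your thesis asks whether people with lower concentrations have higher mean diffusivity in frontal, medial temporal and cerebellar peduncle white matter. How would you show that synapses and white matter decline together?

Most of you would threshold fractional anisotropy and adjust for Alzheimer's biomarkers and vascular risk. The associations survive all that. Add ventricular volume, however, and they weaken, with most losing significance. The exception is GluA4, which stays associated with medial temporal and cerebellar peduncle diffusivity.

So regress total ventricular volume on intracranial volume and save the standardized residual. Run each regression without it and with it, keeping the participants the same, and compare the protein coefficients and their confidence intervals. If a coefficient shrinks and its interval includes zero, say that the association cannot be separated from ventricular enlargement. If the interval still excludes zero, say that an association remains after accounting for ventricular size.

Why keep both models? Perhaps large ventricles dilute proteins and contaminate voxels with fluid. Perhaps neurodegeneration changes all three measures, and adjusting discards real biology. The question is open, and this comparison cannot answer it. Put both estimates in your thesis before you say anything about synapses.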